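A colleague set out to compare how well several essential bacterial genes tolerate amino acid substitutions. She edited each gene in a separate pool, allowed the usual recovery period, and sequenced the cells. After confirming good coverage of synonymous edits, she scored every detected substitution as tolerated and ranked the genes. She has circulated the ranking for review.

The ranking is premature. Defective variants can outlast recovery, and each gene loses them at its own pace, so the most tolerant gene on this list may simply be the slowest to shed them. She should passage every pool for about 15 further generations, sampling at 0, 5, 10 and 15. At comparable sequencing depth, she should plot the fraction of edits below about ten reads, continuing until every curve has largely flattened. Tolerance is then the number of substitutions present at one shared endpoint divided by the number designed.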